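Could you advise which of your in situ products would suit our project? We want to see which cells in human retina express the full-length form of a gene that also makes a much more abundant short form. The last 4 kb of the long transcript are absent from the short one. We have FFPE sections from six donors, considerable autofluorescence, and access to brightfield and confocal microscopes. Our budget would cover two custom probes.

The best fit is an amplified chromogenic assay with a red readout, such as RNAscope 2.5 HD Red. Brightfield detection avoids your autofluorescence, and red is much easier than brown to distinguish from melanin in the pigment epithelium.

Spend the first custom probe on the 4 kb absent from the short form. A standard design needs only about 1 kb, so there is room to avoid repeats and related genes. Favor the 5′ end of that region, because an internal promoter, even one annotated for an antisense lncRNA, can sometimes produce a separate sense RNA carrying the last exons. Check public retinal stranded RNA-seq and promoter marks for such a start, and keep the probe upstream of any you find.

Put the second in the shared region and run it on adjacent sections. It will show total expression, although it cannot identify the short form specifically. If a catalogue probe already covers that region, use your second design on another part of the 4 kb for independent confirmation.

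Before using these, check all six donors with PPIB positive and dapB negative controls, adding POLR2A if the long form is rare. Postmortem delay and fixation vary enough to cause false negatives. Use freshly cut 5 µm sections on charged slides, optimize retrieval and protease on spares, and keep the hematoxylin light so that dots show in the nuclear layers.

Multiplex fluorescence is better if you need both probes in the same cell, with the long form in far red and a lipofuscin quencher. Decide before ordering, because the probes need different channels. For the design, please send both transcript accessions and the coordinates of the unique region.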